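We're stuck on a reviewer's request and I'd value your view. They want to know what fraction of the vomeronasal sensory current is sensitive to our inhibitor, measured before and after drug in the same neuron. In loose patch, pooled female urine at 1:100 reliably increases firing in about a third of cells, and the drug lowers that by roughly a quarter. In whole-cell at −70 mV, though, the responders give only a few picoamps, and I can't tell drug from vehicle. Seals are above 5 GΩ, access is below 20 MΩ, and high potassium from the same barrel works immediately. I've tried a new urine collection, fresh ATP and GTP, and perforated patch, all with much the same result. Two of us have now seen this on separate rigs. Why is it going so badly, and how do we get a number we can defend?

Your recordings are probably fine, and a few picoamps is the real response to dilute urine. Vomeronasal neurons have input resistances of several gigaohms, so 3 pA across 3 GΩ gives 9 mV, enough to drive firing. A quarter of that current is under 1 pA, easily lost in noise and rundown.

I'd switch to 10 nM estradiol 3,17-disulfate (E1050). It can evoke around 500 pA at −70 mV, so a 25% block would exceed 100 pA. That size isn't well established, so confirm it in your mice first.

1. Check your chloride. Calcium-activated chloride channels carry much of the response, and a gluconate internal leaves them little driving force at −70 mV. Try about 140 mM CsCl or KCl, with low EGTA.
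2. Find apical responders by calcium imaging or loose patch, then go whole-cell. Expect one in ten at best, possibly under one in a hundred.
3. Dilute E1050 from DMSO stock daily, matching vehicle throughout. Average five to ten 5 second pulses per condition, a minute or two apart, including washout. Measure baseline-subtracted peak or charge in a fixed window, and analyse blank trials identically.
4. Run vehicle first to see how much the after/before ratio varies. With a standard deviation of 0.2, detecting 25% inhibition takes about 11 cells per group, but at 0.5 it takes over 60.

If that is feasible, interleave drug and vehicle and report 1 minus the drug ratio divided by the vehicle ratio, with a confidence interval that accounts for cells sharing a mouse. This number applies to steroid-sensitive V1R neurons. If your claim needs basal V2R cells or urine itself, try 1:30 urine at −80 mV with a control matched for potassium and osmolarity, but expect little gain.

If currents stay too small, show the reviewer the traces and your detection limit, and offer paired loose-patch responses with vehicle controls. Add current injections before and after drug, since unchanged excitability argues for an effect on transduction. Keep the claim to a reduction in evoked firing of about 25%, because spike rate isn't proportional to current.

In that case, you could write: “Evoked currents were only a few picoamps, too small to resolve partial inhibition reliably in individual neurons. We therefore quantified inhibition of evoked firing within cells and have revised the text accordingly.”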